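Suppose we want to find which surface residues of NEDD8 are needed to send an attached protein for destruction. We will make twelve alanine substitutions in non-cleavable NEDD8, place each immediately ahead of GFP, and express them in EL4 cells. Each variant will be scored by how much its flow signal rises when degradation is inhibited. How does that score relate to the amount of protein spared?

A direct NEDD8-GFP junction makes the reporter dim in EL4 cells. For equal protein accumulation, it gains about one fifth as much fluorescence as an unstable GFP rescued by its stabilizing ligand.

Write the fluorescence gain as ΔF = b × ΔP, where ΔP is protein gained and b is fluorescence per unit gained. We want ΔP, but the cytometer reports only the product. A small ΔF could mean that a mutation has abolished degradation, leaving nothing to rescue. It could equally mean that plenty of protein accumulated with a low b.

The first task is therefore to raise b. Since the dimness depends on the junction, build the parent and every variant with SIINFEKL between NEDD8 and GFP. With this spacer, the parent is still degraded quickly and, at similar protein levels, responds much more strongly to the ubiquitination inhibitor MLN7243 (10 µM, 2 h).

The spacer may not restore b completely, so the second task is to measure it.

1. Express the reporters in EL4 alongside a destabilized GFP known to fluoresce and to need ubiquitination for its removal.
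2. Give each 10 µM MLN7243 or DMSO for 3 h.
3. Divide every sample between flow and a GFP blot within its linear range. Quantify intact fusion, around 36 kDa, separately from free GFP, around 28 kDa.
4. Calculate b = (F with drug − F with DMSO) / (P with drug − P with DMSO).

Where intact fusion accumulates and b resembles the control's, flow can stand in for protein. Where b is severalfold lower, or most of the product is cleaved, score by blot while reworking the junction. Where ΔP is near zero, the ratio is meaningless, and the blot itself shows the lack of rescue.

We will thus make all twelve substitutions in the spacer construct and require a blot before calling any variant unresponsive.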